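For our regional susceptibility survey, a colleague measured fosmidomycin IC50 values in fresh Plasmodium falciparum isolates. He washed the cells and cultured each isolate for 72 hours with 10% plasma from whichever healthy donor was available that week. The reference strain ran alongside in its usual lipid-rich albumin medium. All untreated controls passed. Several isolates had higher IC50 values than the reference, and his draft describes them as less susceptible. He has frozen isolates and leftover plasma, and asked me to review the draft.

The classification is premature, because the isolates and reference had different lipid supplies. Parasites under fosmidomycin can take up prenols, phosphorylate them and continue prenylating proteins. Plasma at only 10% provides enough protective lipid, most likely geranylgeraniol, that its removal should lower the IC50 about threefold. An effect of that size could be mistaken for a difference between isolates. Passing controls offer no reassurance, since untreated parasites make their own isoprenoids.

The essential correction is to retest the isolates and reference together in the same donors' plasma. I recommend this procedure.

1. Keep half of each donor's plasma whole and delipidate the rest, so that donor variation cannot hide the lipid effect.
2. Clear the extraction solvent by dialysis. Make up the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, which support growth but do not substitute for prenols.
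3. Place the middle dose for that medium at one third of the line's whole-plasma IC50. Use doubling steps to sixteenfold above and below, and revise the range if either plateau is missing.
4. Assay the pairs in one run. Divide the whole-plasma IC50 by the delipidated IC50 for each donor and line, and summarize on a log scale. Compare isolates with the reference only within a medium.
5. Verify salvage with 5 µM geranylgeraniol, allowing room for an IC50 more than ten times higher.
6. Add a prenol kinase knockout and its parent if we can obtain them. Allow for the knockout being around ten times more sensitive in plasma. It should lack rescue and respond little to delipidation. Matching shifts would point to something else, such as solvent carryover.

The revision should not present either albumin or delipidated values as free of salvage. The albumin carries geranylgeraniol, and red cells or incomplete extraction may leave prenols in delipidated cultures.

Finally, the threefold expectation has not been established across parasite backgrounds, so he should rely on his own paired ratios. He should make no claim about treatment failure, since an effect in patients has not been shown.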